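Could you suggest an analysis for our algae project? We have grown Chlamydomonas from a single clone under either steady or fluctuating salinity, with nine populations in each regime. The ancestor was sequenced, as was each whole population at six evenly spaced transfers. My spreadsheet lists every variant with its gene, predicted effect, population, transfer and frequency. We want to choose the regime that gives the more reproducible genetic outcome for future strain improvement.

Run the comparison with and without mutations that appear at just one transfer, because they could decide which regime wins.

The usual score for two replicates is the Jaccard index, J = |A∩B| / |A∪B|, where A and B are their sets of mutated genes. A brief variant or calling error in a gene that is otherwise unmutated in the pair increases only the denominator. A regime producing many of these will seem less reproducible even if its lasting changes repeat just as well. A frequency threshold lets brief spikes through, and chance overlap among short gene lists in a large genome is far too small for subtracting it to help.

1. Drop ancestral, synonymous and low-frequency variants.
2. Count the transfers at which each remaining mutation was detected in its population. Do this before grouping by gene, or two unrelated blips could pass as one lasting change.
3. Give each population a full gene list and a list built from mutations seen at least twice. They need not reach fixation.
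4. Tally the genes found only on the full list, and plot that tally against regime, read depth and sequencing batch.
5. For each kind of list, average J within regimes and take the difference. Test it by shuffling regime labels among whole populations, since pairs with a common member are dependent.
6. Present both differences, and judge lasting reproducibility from the filtered lists.

If the difference moves towards zero and the lower-scoring regime lost more genes, single detections probably produced it. If it remains, they are not the whole explanation. Losing significance does not by itself show that the regimes are equal.

Mutations new at the sixth sample could not be seen again, so try restoring the high-frequency ones. Bear in mind that widely spaced samples can miss real adaptation, while hitchhikers and mapping errors can persist.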